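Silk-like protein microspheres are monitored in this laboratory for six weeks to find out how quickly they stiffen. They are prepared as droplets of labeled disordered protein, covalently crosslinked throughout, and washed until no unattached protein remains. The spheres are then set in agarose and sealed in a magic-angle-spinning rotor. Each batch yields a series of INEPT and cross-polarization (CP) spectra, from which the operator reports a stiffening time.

Aging droplets need special treatment when they retain liquid protein. That protein can apparently tumble faster over time, raising INEPT intensity even though solid has accumulated. Here, every chain is tied into a network and free protein has been washed away. There is no liquid pool to speed up, so use the ordinary decay analysis.

1. Record both spectra immediately after packing. Crosslinking may already have immobilized some segments, so the starting CP signal must be measured.
2. Repeat the pair several times over two days, then weekly. Early points define the rate, and late points define the plateau.
3. Hold temperature, spinning rate, and pulse settings constant, and weigh the rotor at each visit. Instrument changes or water loss would alter intensities independently of aging.
4. Integrate the same spectral regions and scale them to an external standard. Allow about 10% uncertainty between sessions so that scatter is not mistaken for a trend.
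5. Fit INEPT to I(t) = P + A × exp(−t/τ). Here P is the signal from segments that stay flexible, A is the signal lost, and τ is the apparent stiffening time. A decay is appropriate because tethered segments drop out of this spectrum as they become rigid.
6. Fit CP to a rising curve with a free starting value and plateau. This gives independent evidence of stiffening, although the amplitudes need not match because both experiments can miss intermediate motion.
7. Inspect the residuals and linewidths. Experience with aging condensates differs between laboratories, so confirm that the curve describes your batch. Patternless residuals and no progressive narrowing support the fit.
8. Report τ with its confidence interval and both plateaus, so that batches can be compared. No additional relaxation series is needed for this routine measurement.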